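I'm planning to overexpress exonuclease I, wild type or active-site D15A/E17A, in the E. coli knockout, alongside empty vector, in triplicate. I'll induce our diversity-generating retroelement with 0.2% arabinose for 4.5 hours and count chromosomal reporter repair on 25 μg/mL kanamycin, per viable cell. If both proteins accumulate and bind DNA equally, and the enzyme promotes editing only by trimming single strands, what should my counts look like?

Complementation with a catalytic mutant works most cleanly for enzymes whose inactive form leaves the substrate alone and whose excess is harmless. Exonuclease I needs a look on both counts.

D15A/E17A removes metal-binding residues needed for hydrolysis, but the protein still binds DNA and could shield 3′ ends from other nucleases. That matters only to the extent that those nucleases support the editing left in the knockout. Under the stated mechanism, shielding would push counts below empty vector, so it could not mimic rescue.

Excess active enzyme might also destroy the cDNA instead of trimming it usefully. To cancel rescue, this would have to remove intermediates as effectively as trimming activates them. Exonuclease I stops at paired DNA, which should protect annealed intermediates, so a smaller rescue is more plausible than none.

The expected pattern is therefore clearly more kanamycin-resistant colonies per viable cell with wild type, while D15A/E17A stays near the empty-vector level or somewhat below it. Empty vector need not give zero, and the fold increase cannot be predicted from these facts. Substantial rescue by the mutant would argue against trimming being the only role.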